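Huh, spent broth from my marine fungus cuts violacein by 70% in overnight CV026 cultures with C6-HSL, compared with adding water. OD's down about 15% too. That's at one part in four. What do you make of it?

It's worth following up, but I wouldn't call it quorum quenching yet. At a quarter of the culture volume, spent broth changes much more than water does, so my first bet is a medium effect or mild stress. A 15% fall in OD doesn't account for a 70% loss by cell numbers alone, but pigment production often suffers before growth does.

- Carried-over salt or sugar could be responsible, particularly with a seawater medium, since CV026 isn't very salt tolerant. Incubating C6-HSL in sterile seawater R2A or casamino acids medium can even abolish the CV026 response, though your diluted broth may behave differently. Use uninoculated medium, incubated alongside the fungus, as your control.
- The fungus may have shifted the pH. Alkaline broth opens the AHL ring, while acidic broth stresses the reporter. Check the assay pH at the start and end, and buffer to about 6.8 with 50 mM MOPS.
- A weak antimicrobial could be suppressing pigment. Violacein absorbs at 600 nm and distorts the growth comparison, so read at 720 nm or count colonies. If you used OD600, some of that 15% may simply be lost pigment.
- It could be a real signalling inhibitor or an AHL-degrading enzyme.

Next, run twofold dilutions from 25% down to about 3%, comparing pH-matched spent and uninoculated broth in triplicate. Use a C6-HSL concentration giving roughly half-maximal colour, and follow growth over time, since an overnight reading can hide a lag. You're looking for a dose that cuts pigment while leaving growth unchanged.

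If you find one, incubate C6-HSL in buffered broth, both boiled and unboiled, then extract and measure what remains, ideally by LC-MS. Include uninoculated medium, and if that loses signal despite buffering, exchange the broth proteins into PBS and repeat beside a PBS control. Loss only in the unboiled broth points to an enzyme. If the AHL survives, test an ethyl acetate extract of the broth, which also leaves most of the salt behind. Rescue by extra C6-HSL would suggest competition at the receptor, which you should check with a reporter that doesn't rely on violacein.

Freeze aliquots of this batch now, because fungal metabolite production can vary a lot between cultures.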